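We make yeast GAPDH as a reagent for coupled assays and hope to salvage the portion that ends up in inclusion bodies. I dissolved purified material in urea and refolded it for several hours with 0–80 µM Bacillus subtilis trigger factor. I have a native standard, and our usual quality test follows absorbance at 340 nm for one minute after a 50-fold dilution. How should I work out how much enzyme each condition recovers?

Extend the recording until the slope has stopped rising, even if that takes far longer than ten minutes. Subunits can become nearly native on trigger factor, yet they have no activity until they assemble. Chaperone carried into the cuvette keeps recapturing them, so your one-minute test could make the richest mixtures look like failures.

1. Pilot the 80 µM sample, reading every 10–15 seconds for 30–60 minutes. This duration is only a first guess, so extend it if the trace is still accelerating.
2. Run all samples and the standard at identical enzyme concentration and dilution, because assembly depends on concentration. Include a blank, supply enough substrate to outlast the lag, and start reading immediately.
3. Calculate slopes in a sliding window wide enough to smooth the noise. Fit each trace's steepest sustained linear segment. Expect it early for the standard and later with more chaperone.
4. Calculate yield (%) = 100 × (steepest sample slope − blank slope)/(steepest native slope − blank slope). If substrate loss or product buildup cuts the acceleration short, call the result a lower bound.
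5. Report the lag separately, as the time at which the fitted line crosses the starting absorbance.
6. Check that the lag grows with chaperone and shrinks when you raise the enzyme concentration at a fixed chaperone ratio. The evidence for this behavior comes mostly from GAPDH refolded with trigger factor on ice, so confirm it for your particular proteins.
7. Confirm that activation in the assay is much faster than refolding from urea. Otherwise, late slopes may include new folding in the cuvette. Protease resistance or tryptophan fluorescence can test whether the bound subunits are nearly native.

This yield includes subunits that are ready to assemble. Keep your short test for measuring only what is already active. Recovery may still fall at large chaperone excess, and the lag may not explain all of that loss.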